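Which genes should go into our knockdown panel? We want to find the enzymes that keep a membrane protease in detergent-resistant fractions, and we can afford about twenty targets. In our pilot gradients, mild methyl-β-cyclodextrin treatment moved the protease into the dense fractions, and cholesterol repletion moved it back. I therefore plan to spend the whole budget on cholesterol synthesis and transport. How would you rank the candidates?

Before ordering, find out what the pilot removed, because that determines which pathways belong on the panel. A protein can stop floating after mild cyclodextrin while phosphatidylcholine and sphingolipids decline and bulk cholesterol holds level. Repletion can work even then, possibly by restoring order through substitution. Your panel could miss the relevant pathway, and assaying only cholesterol would not reveal the omission.

Repeat the pilot independently at least three times, including vehicle, repletion and recovery without cholesterol for the same interval. Prepare detergent-free membranes from parallel plates and quantify all three lipid classes per milligram of protein. Then compute 1 − treated/vehicle for each.

If cholesterol is the sole loss and repletion normalizes both it and flotation, your focused panel is reasonable. If the other classes fall, give their synthesis enzymes places too. Keep a cholesterol synthesis gene either way, since it offers an independent test and bulk measurements can overlook depletion at the cell surface.

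Reports on this reagent's selectivity conflict, so base the purchase on measurements from your own cells.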